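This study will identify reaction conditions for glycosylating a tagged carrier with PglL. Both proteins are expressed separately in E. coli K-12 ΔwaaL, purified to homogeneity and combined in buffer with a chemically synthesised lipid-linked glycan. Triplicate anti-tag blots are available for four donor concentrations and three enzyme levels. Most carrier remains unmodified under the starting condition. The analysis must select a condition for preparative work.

We will compare reaction conditions directly. Low conversion can warrant deleting wbbH through wbbL when glycan is assembled and transferred inside K-12, where residual O-antigen genes may interfere. Here the donor is synthetic and the proteins are pure, so those genes play no part and the expression strain will stay unchanged. For each unsaturated lane, we will calculate G/(G+U) from background-corrected glycosylated (G) and unmodified (U) signals. We will plot replicate means and spread against donor and enzyme levels, then confirm the best condition by measuring recovered conjugate sugar.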